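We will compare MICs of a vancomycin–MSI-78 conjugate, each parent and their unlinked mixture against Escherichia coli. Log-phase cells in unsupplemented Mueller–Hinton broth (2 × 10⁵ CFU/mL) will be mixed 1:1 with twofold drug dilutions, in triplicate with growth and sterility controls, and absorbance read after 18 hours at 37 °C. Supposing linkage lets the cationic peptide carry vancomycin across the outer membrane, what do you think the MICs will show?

Vancomycin is largely excluded by the E. coli outer membrane, so delivering it to the periplasm should expose an otherwise susceptible target. MSI-78, however, is more than a carrier. It kills by disrupting membranes and may admit some free vancomycin below its own MIC. The informative comparisons are therefore with the peptide and the mixture. At equimolar doses, the mixture supplies only a few micromolar vancomycin before the peptide alone stops growth, which should limit its advantage.

Plates and tips can adsorb cationic, amphipathic peptides. A rough capacity of a few tenths of a microgram per well corresponds to 1–2 µg/mL, enough to shift a low MIC by about one dilution. The peptide and conjugate should both be affected, so a reversed ranking is unlikely, and polypropylene plates would reduce the loss.

Unsupplemented broth is usually low in magnesium and calcium, which stabilise lipopolysaccharide and compete with the peptide. This may modestly flatter all three peptide-containing treatments, limiting extrapolation to physiological conditions without undermining their comparison.

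The conjugate should thus have the lowest molar MIC, followed by the mixture at or slightly below MSI-78 alone, with vancomycin far behind. Rough expectations are around 100 µM or more for vancomycin, 2–8 µM for the peptide and mixture, and severalfold less for the conjugate. Molar units matter because the conjugate is about 1.6 times as heavy as the peptide. An advantage of fourfold or more over the mixture would convincingly support a benefit from linkage.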